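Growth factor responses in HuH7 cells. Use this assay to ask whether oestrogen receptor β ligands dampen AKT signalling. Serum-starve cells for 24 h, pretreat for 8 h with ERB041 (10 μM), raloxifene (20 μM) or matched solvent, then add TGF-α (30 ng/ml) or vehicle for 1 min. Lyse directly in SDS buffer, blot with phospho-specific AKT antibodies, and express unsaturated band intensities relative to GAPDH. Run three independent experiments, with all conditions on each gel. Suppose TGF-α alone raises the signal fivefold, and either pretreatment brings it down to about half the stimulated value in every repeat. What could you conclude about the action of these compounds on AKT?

The blot measures phosphorylated AKT per unit of GAPDH, so a lower signal could reflect less AKT protein rather than less phosphorylation. However, AKT is normally long-lived, and explaining the whole effect would require both compounds to remove half of it within eight hours. That is unlikely, although a total AKT blot of the same lysates would settle it. Simple cell loss is largely corrected by GAPDH.

Timing matters more. At one minute, AKT phosphorylation is probably still rising, so a modest delay could halve the signal without lowering its eventual peak. The early difference would be real, but a time course to about 30 minutes is needed to describe the whole response.

Attribution to oestrogen receptor β is also uncertain. Both concentrations far exceed those needed to occupy the receptor, and raloxifene at 20 μM can affect other targets and stress starved cells. Agreement with the more selective, chemically distinct ERB041 is encouraging, but receptor knockdown would be needed to establish dependence.

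The supported conclusion is that both compounds dampen early TGF-α-stimulated AKT phosphorylation, most likely without a comparable loss of AKT protein. The signal falls from five to about 2.5 times the untreated baseline, which removes roughly 60% of the induced increase if the compound-only lanes are unchanged. This is consistent with an action through oestrogen receptor β, but it does not show direct inhibition of AKT, since an effect at the EGF receptor or PI3K would look the same.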